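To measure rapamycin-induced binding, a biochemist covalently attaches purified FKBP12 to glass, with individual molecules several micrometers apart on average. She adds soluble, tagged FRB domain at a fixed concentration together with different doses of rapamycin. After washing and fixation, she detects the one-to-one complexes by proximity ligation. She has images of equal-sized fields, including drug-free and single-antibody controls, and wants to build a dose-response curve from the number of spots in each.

The covalent attachment at wide spacing settles the analysis, because rapamycin can fill binding sites but cannot move them together.

Suppose a field contains M sites, a fraction f is occupied, and each complex yields a visible product with probability p. With b background spots, the expected number of products is Mfp + b. Each product is roughly a micrometer across or less, so nearly all are resolved, and the spot count is N ≈ Mfp + b. With identical coating and processing, M and p are constant, making N − b proportional to occupancy.

The step from products to spots can fail in cells where proteins cluster, as STIM1 and Orai1 do after store depletion. Spots may then enlarge at constant number, perhaps through merging. Findings vary between laboratories, so check count, area and intensity against your own controls in such work.

Anchored molecules cannot gather in that way. She should count with one fixed threshold, estimate b from the drug-free glass, and plot N − b against dose.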